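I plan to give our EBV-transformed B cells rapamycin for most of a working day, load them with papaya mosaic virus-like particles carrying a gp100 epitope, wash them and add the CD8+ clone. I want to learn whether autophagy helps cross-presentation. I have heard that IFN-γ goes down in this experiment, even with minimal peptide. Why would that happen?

Minimal peptide needs no processing, so the fall probably reflects suppression at a step both antigens share. The B cells might become poorer stimulators, or drug might survive extensive washing and reach the clone. Either way, normal early viability, uptake and surface MHC-I won't warn me.

I can proceed without settling the cause. I'll expect a decrease and run peptide beside particles at every drug dose, titrated to similar, subsaturating responses. After dividing each response by its own vehicle control, I'll consider only a gap between the ratios, unexplained by uptake, as a possible processing effect.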